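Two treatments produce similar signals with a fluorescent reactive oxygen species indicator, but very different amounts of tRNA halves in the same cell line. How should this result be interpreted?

The result suggests that the indicator signal alone does not predict tRNA cleavage. It does not rule out a role for oxidation, because equal fluorescence need not mean equal oxidative stress. I would consider these explanations, in order.

1. The treatments produce different oxidants, in different places or at different times. General indicators such as DCF blur these distinctions, respond to iron and peroxidase activity, and can plateau. Confirm that the signal still rises with dose, test each treatment with dye in cell-free wells, and compare an independent readout, such as peroxiredoxin dimers on a nonreducing blot. Block thiols with N-ethylmaleimide before lysis to prevent artificial oxidation.

2. The treatments act on different steps. Cleavage starts when angiogenin and related RNases leave their inhibitor RNH1, and halves accumulate further when oxidation inhibits RTCB, a ligase that probably reseals them. In U2OS cells, arsenite mainly releases the RNases, peroxide mainly inhibits RTCB and gives few halves, and menadione does both and gives many. This may not hold everywhere, so check your treatments by probing for precursor tRNA-Tyr fragments, which mark RTCB inhibition. Fragments without halves suggest the RNases remain inhibited, while halves without fragments suggest RTCB remains active. A treatment might also activate another nuclease or alter translation so that tRNAs are more exposed. Puromycin incorporation and knockdown of candidate nucleases help distinguish these possibilities.

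3. One treatment kills more cells. Halves accompanied by rRNA degradation, smearing and membrane leakage suggest general RNA breakdown, so repeat at a lower dose or earlier time.

4. The halves differ in persistence or detectability. A single harvest can miss a transient peak, and one probe can miss cleavage of other tRNAs. Cyclic phosphate ends and modifications also bias sequencing and PCR assays, so confirm such results by northern blot.

The most useful next experiment is a time course at roughly 0.5, 1, 2 and 4 hours, measuring halves, peroxiredoxin oxidation and viability in parallel. Probe two or three tRNAs, express halves relative to full-length tRNA, and use three biological replicates.

Include an antioxidant arm and verify that it reduces oxidation. If halves fall too, that supports an oxidative contribution, whereas persistence, as can happen with arsenite, favours another route. Catalase is a good choice for peroxide. Interpret N-acetylcysteine cautiously, because it can directly bind arsenite and electrophiles such as menadione.

Until then, report that the treatments induce different levels of tRNA halves despite comparable indicator fluorescence.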